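A top score in a luciferase interaction screen is easily mistaken for strong binding. It may belong to two scarce proteins that never interact, because scores are divided by expression, and background need not shrink in proportion. Any reference used for correction can generate apparent hits if it behaves unexpectedly.

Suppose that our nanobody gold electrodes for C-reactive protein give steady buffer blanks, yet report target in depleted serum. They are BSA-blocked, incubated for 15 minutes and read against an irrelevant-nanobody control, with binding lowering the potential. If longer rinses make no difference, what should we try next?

As in the screen, the correction may be supplying the hit. Protein contact can raise the control's potential even when rinsing removes the protein, and subtracting that rise imitates binding. The mechanism is unknown. The screen is repaired by fitting its background, whereas here the surface can be treated.

1. Plot each electrode's shift in depleted serum separately, looking for a rising control.
2. Store sensing and control electrodes overnight at 4 °C in 10 nM lysozyme in 1× PBS.
3. Rinse with PBS, incubate in blank buffer for 15 minutes, then rinse and take baselines in 0.001× PBS.
4. Retest with depleted and spiked serum. Controls should stay within blank variability while sensors still detect the target.
5. Set the threshold three standard deviations below the mean of protein-exposed controls.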